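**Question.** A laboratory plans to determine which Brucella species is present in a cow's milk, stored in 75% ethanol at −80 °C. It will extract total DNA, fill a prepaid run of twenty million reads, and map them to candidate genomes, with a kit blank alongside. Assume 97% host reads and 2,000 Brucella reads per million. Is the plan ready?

**Model answer.** The plan forgoes enrichment after a harsh preservative. That often wastes information, because enclosed material can remain usable when cells are killed. Indeed, ethanol-stored milk can still undergo selective host lysis, which makes Brucella detectable at a few dozen cells per millilitre where total extraction might miss it.

That advantage changes the answer only when target reads are limiting. Here, 2,000 per million across twenty million reads gives 40,000, whereas naming the species takes about 1,000. Depletion might well raise the count, but the identification would be the same.

The laboratory should proceed with total extraction and choose the candidate genome with the fewest SNPs per covered base.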